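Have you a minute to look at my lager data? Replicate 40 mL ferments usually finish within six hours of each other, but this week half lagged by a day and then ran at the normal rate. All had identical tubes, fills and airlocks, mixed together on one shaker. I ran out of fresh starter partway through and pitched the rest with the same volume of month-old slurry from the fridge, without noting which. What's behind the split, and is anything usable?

The month-old slurry is almost certainly behind the split. Stored yeast loses viability and uses up its glycogen, so the survivors are slow to wake, and equal volumes of slurry and starter won't contain equal numbers of live cells. A late start followed by a normal rate fits that well.

Much of the run is usable, and I'd go through it in this order:

1. Sort the tubes by time to an early landmark, such as 10% of total weight loss or gravity drop. Two clear clusters, with the late one matching the tubes you probably pitched last, would support the explanation.
2. Slide the curves together at that landmark. If they overlay, maximum rate and final attenuation are reasonable to use, with the groups shown separately and the mixed pitch noted.
3. Leave lag and total fermentation time out of any treatment comparisons. You can label the early group as probably fresh, but you inferred that from timing, so it can't also prove that fresh yeast starts faster.
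4. Treat esters, diacetyl, acetaldehyde and sulphur compounds as provisional, because pitch rate and yeast condition can shift them even when the curves match. Repeat the run if flavour or timing was the point, or if it's for publication.

If any slurry remains, the quickest check is a cell count with methylene blue. Healthy yeast should be at least 90 to 95% unstained, although the stain flatters old cells, so a good score doesn't clear it. For a firm answer, pitch three tubes from slurry and three from fresh starter at the volumes you used before, and see whether the delay returns.

Next time, grow about 25% more starter than you need and pitch by count, at around 1.5 million live cells per mL per degree Plato. Inoculate the whole batch of wort and keep it swirling as you dispense. If you run short again, pool all the yeast before pitching so that every tube gets the same mixture.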